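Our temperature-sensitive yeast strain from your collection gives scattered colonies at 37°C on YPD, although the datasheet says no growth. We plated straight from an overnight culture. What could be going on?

Scattered colonies on an otherwise clear plate are most likely spontaneous revertants or suppressors. An overnight YPD culture holds around 100 million cells per mL, so plating 100 µL undiluted can reveal even one-in-a-million events. "No growth" on a datasheet normally describes a streak or diluted spot, and your strain may well be fine.

To check, streak the original stock at 23 to 25°C and grow three to five single colonies separately at that temperature. Adjust each to an OD600 of about 1, spot tenfold dilutions on two YPD plates, and incubate at 25°C and 37°C for two to three days, with a wild type alongside. Good growth at 25°C with only a few colonies in the densest spots at 37°C is normal. Freeze a clean isolate in 15% glycerol and start from that each time. If your overnight was at 30°C, that may have enriched for suppressors, since many ts strains already struggle there.

If colonies persist well down the dilution series, you may have an early revertant that expanded, or a mixed culture. Look at a few under the microscope and test their markers on dropout or drug plates. Different morphology or markers indicate contamination, while a match favours reversion or suppression. Single-colony purification should cure either.

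The other possibility is that the plates are slightly too cool, which usually gives a haze or many tiny colonies. Put a thermometer in water beside them, prewarm the plates and avoid tall stacks. Restreaking a few of the colonies at a verified 37°C is a quick test, because true suppressors and contaminants grow again, while cells that merely escaped the heat generally do not.

If every fresh isolate still grows appreciably at a measured 37°C, send us the strain number, lot details and photographs of both plates so that we can look into the stock and a replacement.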